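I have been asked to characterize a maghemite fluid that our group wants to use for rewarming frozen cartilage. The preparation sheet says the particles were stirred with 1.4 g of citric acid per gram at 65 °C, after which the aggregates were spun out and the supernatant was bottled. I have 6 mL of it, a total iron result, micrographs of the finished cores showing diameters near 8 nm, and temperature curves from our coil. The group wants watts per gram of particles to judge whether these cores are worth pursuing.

I should divide the heating power by the magnetic oxide mass, measured on the bottled fluid. That much warm citric acid can etch cores into iron complexes and fragments below about 3 nm. Both stay in the supernatant and count as iron, yet barely heat. They could hold about half the iron, making our cores look half as good as they are.

First, I will seal a known volume in a magnetometer holder, freeze it at 250 K, and record moment against field up to about 5 T.

Next, I will subtract the diamagnetic background of the water and holder, fit the straight high-field region, and extrapolate to zero field. That intercept is the spontaneous moment, m₀. Taking the 5 T reading would let paramagnetic iron back in.

The oxide concentration is then c = m₀/(σ × aliquot volume), where SI units give kg/m³, or mg/mL. For bare cores this size, a specific magnetization σ of about 50 A·m²/kg is reasonable. A bulk value would inflate my final answer.

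From the temperature curves I will get P = sample heat capacity × dT/dt, corrected for background heating and heat loss. Specific loss power is P/(c × heated volume), with the mass in grams.

The iron result becomes my check, through the magnetic fraction F = 0.70c/(total iron concentration). A citrate-free dispersion of the same particles should give nearly one, or I need to revisit σ and the calibrations. If our F is low, I should also see a positive high-field slope and a low-temperature upturn in field-cooled magnetization, although these won't distinguish dissolved iron from tiny fragments.

My report will include σ, F, field amplitude and frequency. The answer is proportional to σ, so I will carry its uncertainty through. The next batch will need its own measurement.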